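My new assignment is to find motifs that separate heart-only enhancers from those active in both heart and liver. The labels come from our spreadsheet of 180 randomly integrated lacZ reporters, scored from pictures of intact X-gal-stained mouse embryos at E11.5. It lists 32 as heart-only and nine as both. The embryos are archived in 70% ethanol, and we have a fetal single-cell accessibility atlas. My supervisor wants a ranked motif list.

The comparison rests on those 32 being silent in liver, and pictures cannot establish that. Blue can be missed there, probably because the liver is already coloured and adjoins the heart. Misfiled enhancers would dilute the very differences I want. Nobody knows the general error rate, so I need to look.

I'll have all 32 sectioned, since picking only ambiguous specimens would leave confident mistakes untouched. To order the queue, I'll take each enhancer's strongest overlapping peak, depth-normalise, log-transform and z-score across cell types. Those peaking in liver populations, erythroblasts included, go first. Accessibility won't decide any label.

Xylene can strip the stain, so my request will forbid it throughout. The schedule is 80% ethanol, 95%, 100% three times, then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, for 20 minutes each.

I'll read uncounterstained 5 µm sections against a nontransgenic embryo, making sure cardiac blue remains. Stained liver cells on two sections in each of three independent embryos will move an enhancer to "both". Unresolved cases stay out, and then I can rank motifs.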